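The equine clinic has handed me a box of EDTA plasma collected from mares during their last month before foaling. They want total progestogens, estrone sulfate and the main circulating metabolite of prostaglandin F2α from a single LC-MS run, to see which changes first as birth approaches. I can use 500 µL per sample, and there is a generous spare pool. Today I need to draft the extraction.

My first instinct is to precipitate straight away, but hormone bound to protein could end up in the discarded pellet. Phosphoric acid may only lower recovery further, and MTBE would miss the sulfate and most of the prostaglandin metabolite. I'll digest the protein first.

Once the internal standards are mixed in, each sample gets 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M calcium chloride, followed by 15 minutes of hard shaking at 37 °C. Next come 250 µL of 0.1 M zinc sulfate and 500 µL of chilled methanol. After ten minutes of cold shaking and a cold spin, I'll dilute 750 µL of supernatant with 450 µL of water. At roughly 25% methanol, it can go directly onto conditioned HLB for washing and acetonitrile elution.

I can't assume the gain holds in horses, since the evidence is slim to begin with. I'll use the pool to compare native hormone yields after 0, 15 and 30 minutes of digestion, alongside an enzyme blank. I'll judge spike recovery from raw areas, because ratios would mask losses.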